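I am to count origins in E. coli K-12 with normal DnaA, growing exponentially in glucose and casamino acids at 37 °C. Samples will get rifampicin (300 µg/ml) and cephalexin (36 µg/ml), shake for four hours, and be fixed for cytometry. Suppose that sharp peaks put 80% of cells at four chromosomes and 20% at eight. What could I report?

I would be inferring an earlier state after a long incubation, which misleads if the process being counted carries on. Chloramphenicol runouts can overcount that way, probably because continuing transcription helps origins fire after translation stops. Reports conflict, so I would treat such a count as an upper bound and check it against rifampicin.

But this protocol already uses rifampicin, which stops transcription too. It can fail with hyperactive or heavily overproduced DnaA, and my strain has neither. Although instant arrest is unproven, these are the standard conditions for the reference method.

I'll run it as written. Those peaks would give 0.8 × 4 + 0.2 × 8, which I would report as 4.8 origins per cell.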